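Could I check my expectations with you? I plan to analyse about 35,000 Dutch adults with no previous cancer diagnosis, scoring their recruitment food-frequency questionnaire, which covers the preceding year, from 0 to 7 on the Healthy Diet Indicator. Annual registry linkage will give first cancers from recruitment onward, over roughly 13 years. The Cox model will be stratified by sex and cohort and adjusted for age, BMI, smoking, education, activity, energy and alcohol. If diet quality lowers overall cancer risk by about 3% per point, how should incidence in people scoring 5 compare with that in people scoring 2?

I'll follow the information through each step and ask what else that step does to it. The questionnaire records the preceding year's diet, but it also records any appetite change caused by an undiagnosed tumour. Excluding previous diagnoses leaves those people in, and linkage from recruitment counts their cancers. Could that move the estimate much? Cancers that disturb eating usually come to attention within a year or two. Those years supply perhaps a tenth of the cases in an ageing cohort followed for 13 years, and only a minority of those patients would have changed their diet beforehand. If roughly 2% of all cases had shifted by a whole point, the average case score would move by 0.02, altering the hazard ratio by about 1% per point. That is a generous allowance, since eating less can raise some components and lower others, so I expect considerably less.

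Scoring also turns noisy intakes into pass-or-fail points, and one questionnaire stands in for years of eating. That would weaken the association if the 3% refers to true long-term diet, but it is already included if the 3% refers to the recorded score. Annual linkage merely delays the arrival of records without changing diagnosis dates. Adjusting for BMI could remove any benefit acting through weight, so I read the 3% as the adjusted effect.

I therefore expect a hazard ratio of 0.97 cubed, about 0.91, meaning roughly 9% lower incidence in people scoring 5 than in otherwise similar people scoring 2. Assuming roughly 3,000 cancers, the 95% interval might run from about 0.83 to 1.00, so a real effect of this size could miss significance. Dropping the first two years is a reasonable check, and I would expect it to change little.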